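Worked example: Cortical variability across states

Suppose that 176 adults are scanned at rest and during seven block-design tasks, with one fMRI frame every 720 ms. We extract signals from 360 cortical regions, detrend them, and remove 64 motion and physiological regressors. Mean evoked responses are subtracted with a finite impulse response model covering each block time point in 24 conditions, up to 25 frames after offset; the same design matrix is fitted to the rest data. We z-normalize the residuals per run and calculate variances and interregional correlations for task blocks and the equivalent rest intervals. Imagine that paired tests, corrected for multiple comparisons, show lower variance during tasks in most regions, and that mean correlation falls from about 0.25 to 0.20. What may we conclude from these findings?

A model this flexible will absorb some ongoing fluctuation along with the evoked response, so could the fitting itself explain the decrease? It would have to remove substantially more from task data than from rest. Here, the same design matrix is fitted to both and equivalent intervals are compared, so both lose the same degrees of freedom and a similar share of ongoing variance by chance. Fitting therefore offers no good explanation for the difference.

We may conclude that, once mean evoked responses are removed, task engagement is accompanied by lower normalized signal variability across most of the cortex and weaker interregional correlation, which falls by about 0.05, or a fifth.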